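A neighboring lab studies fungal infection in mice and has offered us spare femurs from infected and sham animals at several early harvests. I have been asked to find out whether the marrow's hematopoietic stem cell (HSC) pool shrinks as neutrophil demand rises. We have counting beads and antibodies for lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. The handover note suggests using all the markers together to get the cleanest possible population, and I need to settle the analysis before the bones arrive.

Staining for everything is fine, but I must keep CD201 out of the HSC definition. Fungal infection lowers it. The same thing happens four hours after LPS, when CD201 fades even though conventional HSC numbers are maintained. Demanding a positive signal would remove more cells from my infected samples than from the shams, and I would read the difference as a shrinking pool. Nor would I simply be removing impurities, since CD201⁻ HSCs from healthy mice can yield several lineages and rebuild both subsets, despite weaker, more myeloid engraftment.

My worksheet will be the same for every bone.

1. Remove dead cells, doublets and lineage-positive cells.
2. Keep the c-Kit⁺ Sca-1⁺ population, and take its CD48⁻ CD150⁺ portion as the final HSC gate.
3. Work out HSCs per femur as (HSC events × beads added) ÷ (bead events × fraction of marrow stained).
4. Draw the CD201 threshold from a tube containing every stain except that antibody. List CD201 brightness, positive frequency and the number in each subset alongside the total.
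5. Read those numbers together. A transfer from the positive to the negative subset with no overall decline suggests that the cells have changed their surface.
6. Compare Sca-1 and c-Kit profiles in infected and sham marrow. Where a shift accompanies a changed total, calculate counts both with and without Sca-1 to look for incoming progenitors.

That last check matters here. Confidence in the conventional gate rests on little evidence, confined to one early LPS condition in C57BL/6 mice. Infection can induce interferons and raise Sca-1 on progenitors, which could inflate my count or conceal a real decline. I will treat the first series of bones as a pilot time course. If Sca-1 proves unstable, I will flag those harvests as uncertain, because CD201 offers no safe fallback. Only transplantation could tell me how many functional HSCs remain.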